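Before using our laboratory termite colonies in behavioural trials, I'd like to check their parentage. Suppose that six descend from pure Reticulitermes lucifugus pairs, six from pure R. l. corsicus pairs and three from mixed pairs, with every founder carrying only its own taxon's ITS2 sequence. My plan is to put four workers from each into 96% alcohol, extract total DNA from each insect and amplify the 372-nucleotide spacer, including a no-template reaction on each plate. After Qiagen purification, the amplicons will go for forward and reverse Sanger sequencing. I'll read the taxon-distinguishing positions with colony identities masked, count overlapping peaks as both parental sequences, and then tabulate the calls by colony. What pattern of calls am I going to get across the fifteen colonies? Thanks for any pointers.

A direct Sanger trace reports the pooled bases of whatever templates amplified. ITS2 lies in the nuclear ribosomal repeats, so a worker from a mixed pair should inherit arrays from both parents and show two peaks at each distinguishing position. Without mixed parentage, those positions should show single peaks, because each founder carries only its own taxon's sequence.

Whole workers also contain gut flagellates and fungi, which could supply a second template if the primers are very general. However, their spacers differ greatly from termite ITS2, so they would give extra bands or widespread disorder in the trace, in pure and mixed colonies alike. They would not imitate clean double peaks confined to the diagnostic sites.

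A real second sequence could be hidden if one parent contributed far fewer repeats. The minor sequence would have to fall below roughly 15–20% of the product, which requires about a fivefold imbalance. Unequal peaks are plausible, but nothing suggests such a large skew between these close relatives, and short, nearly identical spacers should amplify similarly. Concerted evolution acts over many generations and will not erase one parent's array in the founders' offspring.

The expected result is therefore six colonies with only lucifugus calls (24 workers), six with only corsicus calls (24 workers), and three in which all four workers show both sequences (12 workers), with the no-template reactions blank. The double peaks should appear at the same sites in both read directions, whichever taxon supplied the queen. If the parental spacers also differ by an insertion or deletion, hybrid traces will run out of register beyond that point in each direction, which should be read as two superimposed parental sequences.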